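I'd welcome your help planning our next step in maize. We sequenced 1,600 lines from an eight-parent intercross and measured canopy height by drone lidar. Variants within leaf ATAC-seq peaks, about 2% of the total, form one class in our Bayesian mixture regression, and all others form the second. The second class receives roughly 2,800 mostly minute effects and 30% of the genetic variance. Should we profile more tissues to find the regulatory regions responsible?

Hold off until you know what a perfect annotation would produce. Your lines carry long parental haplotypes, so variants outside peaks can take credit for effects within them. This leakage may be minor or could explain your whole 30%.

1. Simulate height on all 1,600 genotypes at your heritability, keeping the same classes.
2. Place 0%, 10%, 25% and 50% of causal variants outside peaks, refitting replicates of each.
3. Report every setting that reproduces your counts and variance split.

If 0% does, this fit cannot establish missing regions, although some may exist.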